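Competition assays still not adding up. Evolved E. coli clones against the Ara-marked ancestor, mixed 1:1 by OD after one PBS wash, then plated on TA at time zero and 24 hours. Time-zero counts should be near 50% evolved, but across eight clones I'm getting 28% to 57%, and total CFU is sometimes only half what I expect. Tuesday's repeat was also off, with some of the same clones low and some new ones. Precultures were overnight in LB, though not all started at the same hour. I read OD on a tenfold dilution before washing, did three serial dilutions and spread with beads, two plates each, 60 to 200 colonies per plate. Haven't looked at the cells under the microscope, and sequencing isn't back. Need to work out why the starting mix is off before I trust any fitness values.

My best bet is uneven cell loss in the wash, since I read OD beforehand. That fits both the low totals and the changing culprits. I'll read OD after washing and mix on that.

- If the wash is responsible, OD recovery will vary between tubes. I'll spin longer and pipette off the supernatant. If a clone's supernatant stays cloudy, I'll skip the wash for all strains. Anchored colanic acid capsule can keep even barely mucoid clones suspended, though that's unlikely in plain LB.
- If recovery is good but CFU per OD is low when each strain is plated alone, I'll check under the microscope for larger cells or clumps, synchronise precultures and mix by CFU.
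- Counting noise is roughly 5 to 9 percentage points at 95% confidence, so 57% could be chance, but 28% isn't. I'll count four plates.

Fitness calculated from measured time-zero counts should still be usable, unless there's clumping, strong frequency dependence or an effect of preculture age.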